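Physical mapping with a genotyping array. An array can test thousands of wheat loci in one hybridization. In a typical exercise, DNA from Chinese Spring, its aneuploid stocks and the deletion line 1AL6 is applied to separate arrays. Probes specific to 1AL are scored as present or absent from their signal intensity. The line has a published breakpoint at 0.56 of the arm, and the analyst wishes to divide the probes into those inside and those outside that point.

A probe, like a PCR primer, detects its target wherever it lies in the genome. A cytological breakpoint describes only the visibly shortened chromosome. The two disagree in 1AL6, which retains some sequences from beyond 0.61. Calling every positive probe proximal would therefore misplace distal loci, and replicate arrays would repeat the error.

Add 1AL1 (0.17) and 1AL3 (0.61), and sort the lines by breakpoint. Check that losses are nested, meaning that a probe missing from a longer arm is missing from every shorter one. Include several known distal probes, since one alone may behave normally. A line that repeatedly breaks the order for several probes should not define a boundary.

Then assign bins from 1AL1 and 1AL3. Signal in both means the centromere to 0.17, signal in 1AL3 alone means 0.17–0.61, and signal in neither means 0.61–1.00. Until those arrays are run, probes positive in 1AL6 remain unresolved.

How often this line misleads is not established, and the comparison with 1AL3 will show how your own stock behaves.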